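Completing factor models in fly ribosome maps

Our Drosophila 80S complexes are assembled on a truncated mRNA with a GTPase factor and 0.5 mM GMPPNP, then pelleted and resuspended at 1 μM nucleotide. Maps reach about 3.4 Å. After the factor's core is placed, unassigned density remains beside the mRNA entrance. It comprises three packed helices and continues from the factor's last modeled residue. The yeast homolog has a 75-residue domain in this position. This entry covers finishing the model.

Build this region as the factor's domain, using the yeast homolog as a guide. Leftover assembly nucleotide deserves the first trial when a vacant RNA site holds an isolated feature the size of one nucleotide. Three helices joined to the factor cannot be explained by a molecule of about 0.5 kDa, so ordinary protein building applies.

1. Align the fly and yeast sequences across the domain itself, because extensions can diverge even when the cores agree.
2. Dock a homology model as a rigid body and confirm that all three helices fall into density. This establishes the fold before flexible fitting can disguise a poor placement.
3. Trace the connection from the last modeled residue, and use bulky side chains to set the register, since they are the clearest landmarks at this resolution.
4. Refine with secondary structure restraints against one half-map, then compare with the other to detect overfitting.
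5. Trim loops that lack density, so that the deposited domain contains only what the map supports.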